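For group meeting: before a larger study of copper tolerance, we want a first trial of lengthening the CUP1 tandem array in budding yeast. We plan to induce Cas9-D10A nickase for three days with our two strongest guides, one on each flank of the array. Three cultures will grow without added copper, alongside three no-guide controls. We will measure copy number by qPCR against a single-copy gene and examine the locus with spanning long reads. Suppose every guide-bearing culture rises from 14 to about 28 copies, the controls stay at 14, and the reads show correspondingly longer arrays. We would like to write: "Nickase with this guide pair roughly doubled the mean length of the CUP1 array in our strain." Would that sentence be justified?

The sentence claims a cause, a rough size and a physical change in the array, so I need the supposed results to carry all three.

Could qPCR double without the array growing? An extra chromosome VIII would do that if the reference gene lies elsewhere, and so could excised CUP1 circles. But neither would lengthen reads anchored in unique sequence on both flanks. At about 2 kb per repeat, those reads would show the locus going from roughly 28 to 56 kb.

Could the reads mislead me about the mean? Longer arrays are harder to span, so that bias should understate expansion. A few giant arrays could pull up the average, but the sentence says "mean" and doesn't claim that every cell doubled. Also, qPCR has no spanning bias, and the two methods would agree.

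Next I wonder about spontaneous expansion followed by selection. There is no added copper, and the controls share the strain, medium and three days of growth, yet stay at 14. A chance jackpot would hardly take over all three guide-bearing cultures and none of the controls. Nicking might favour the growth of some variants, but the longer mean would still be a consequence of the treatment, and no mechanism is claimed.

What about having a guide on each flank? One might do all the work while the other is idle or even hinders it, since the outcome of a nick can depend on strand and fork direction. That could affect whether the trial succeeds, but here I'm supposing that it has. "With this guide pair" names what was applied without saying that both are needed, so single-guide cultures would answer a different question. Nor does the wording promise stability or copper tolerance.

None of these undermines the claim. Given those results, the sentence is justified as written, and I would run the trial as planned.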